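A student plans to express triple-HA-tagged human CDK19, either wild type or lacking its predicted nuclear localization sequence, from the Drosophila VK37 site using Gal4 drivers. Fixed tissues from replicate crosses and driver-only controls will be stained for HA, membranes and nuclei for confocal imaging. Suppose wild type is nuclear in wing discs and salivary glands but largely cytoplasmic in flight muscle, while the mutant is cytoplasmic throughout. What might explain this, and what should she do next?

We start with two constructs at one landing site, so insertion position can't explain their differences. Once made, CDK19 can enter nuclei, be exported, bind cytoplasmic partners or be degraded. In discs and glands, wild type enters and the mutant doesn't, so the predicted sequence behaves like a working import signal.

Could triple HA misfold the kinase or disturb its interactions? The same tagged protein reaches nuclei in two tissues, so we'd need a muscle-specific tag effect. That's possible but unlikely. Could a strong muscle driver saturate import, or cleavage release the tag? Saturation would need a large excess and should still leave nuclei well stained, while a free HA peptide would probably be degraded or washed out.

Next we fix, stain and image. Dense muscle can hinder antibodies, and its large cytoplasmic volume can dominate total signal. But antibody reaching the surrounding cytoplasm should generally reach permeabilised nuclei, and driver-only tissue shows us background. Comparing mean intensity inside and immediately beside nuclei handles the volume difference.

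Our likeliest reading is therefore tissue-dependent localisation: CDK19 needs that sequence for nuclear accumulation, while flight muscle retains it in the cytoplasm, imports it less or exports it faster. She should quantify those ratios, then co-stain muscle for mitochondria and actin to see where it sits, and blot thorax fractions to confirm that the cytoplasmic protein is full length. Testing whether both constructs rescue muscle Cdk8 depletion would then tell us whether that pool is functional.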